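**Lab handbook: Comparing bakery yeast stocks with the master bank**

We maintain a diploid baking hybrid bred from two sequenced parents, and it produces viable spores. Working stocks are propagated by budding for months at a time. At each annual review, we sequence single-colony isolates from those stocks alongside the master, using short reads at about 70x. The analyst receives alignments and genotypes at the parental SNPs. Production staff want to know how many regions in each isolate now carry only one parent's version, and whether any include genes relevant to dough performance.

Report a region as changed only when at least ten consecutive SNPs support it, unless spore calibration justifies another minimum or an independent test confirms it. Listing every homozygous run can make a stable stock look unstable.

1. **Fix the marker set.** Use sites heterozygous in the master and callable in every isolate, so that missing data do not distort comparisons.

2. **Locate runs homozygous for the same parent.** Inspect their depth, because deletions and chromosome loss also remove alleles. Ordinary depth does not prove homozygosity.

3. **Apply the ten-SNP minimum before merging.** Neighboring sites can be miscalled together because they share reads, even after unique mapping and indel realignment. Pairs and triplets are especially suspect, and merging first could let several weak calls pass as one strong call. Label shorter runs unconfirmed, give them no mechanism, and omit them from totals.

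4. **Sequence a complete tetrad from several of the same isolates.** Haploid calls are more dependable. A truly homozygous region gives the same allele in all four spores. A 2:2 split, or an occasional 3:1 from meiotic conversion, means both alleles were still present.

5. **Set the local minimum.** Sort tested runs by SNP number and calculate the fraction contradicted in each class. Select the smallest number with no contradictions in that class or any higher one. Evidence for ten is limited, so this check matters. If n independent runs all pass, the error rate could still be roughly 3/n at 95% confidence.

6. **Use that minimum for all comparably sequenced isolates.** Include those without four viable spores, so that every stock faces the same standard. Recalibrate after changes in depth, marker density, caller, or platform.

7. **Verify important short candidates.** Use spores or Sanger sequencing before anyone discards a stock over one, and list confirmed cases separately.

8. **State the resolution.** A run of k markers spans about (k − 1) times their mean spacing, and smaller real changes will often be missed. Give totals at several minimums so that staff can see how much the choice matters.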